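A detection reaction receives everything in the extract, and some of that can stop it responding. DNA prepared from cat faeces, for instance, can carry PCR inhibitors that hide intestinal parasites. Washing the faeces with chloroform and methanol before extraction reduces the inhibition, although added control DNA is still needed to test a negative. What helps is keeping the target away from its companions.

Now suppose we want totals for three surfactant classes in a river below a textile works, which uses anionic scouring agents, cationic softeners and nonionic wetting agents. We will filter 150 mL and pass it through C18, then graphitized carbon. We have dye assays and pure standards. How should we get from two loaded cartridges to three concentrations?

Here the companions are themselves things we want to measure, so we can't wash them down the drain. In seawater extracts, anionics suppress the cationic signal as faecal inhibitors suppress PCR, and cationics also raise nonionic readings. We should suspect the same here, which would understate the softeners.

With seawater, C18 takes mainly anionics and carbon mainly cationics, so preserve that division. Elute into separate vials, dry each, and redissolve in about 4 mL of water. Run all three assays on both, then sum the amounts and divide by the sample volume. Since this is river water, check the division with a mixed standard, and spike each extract with cationic standard to look for remaining masking.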